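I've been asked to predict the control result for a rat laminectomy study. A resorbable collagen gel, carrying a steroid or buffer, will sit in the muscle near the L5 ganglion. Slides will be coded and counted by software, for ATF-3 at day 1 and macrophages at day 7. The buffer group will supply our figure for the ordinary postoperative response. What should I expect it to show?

Observer bias is the usual worry, but coded slides and automated counts deal with that. What bothers me is that our "ordinary" animals will be digesting an implant. A placebo that acts on the outcome gives a false picture of normal. Fly geneticists face this with the disabled version of a neuron-silencing protein, which can dull larval attraction by itself, possibly through toxicity.

Our blank gel could similarly displace the baseline, here upwards. I expect ATF-3 to rise if the operation injures the nerve, and I suspect more macrophages than laminectomy alone would bring. We would call them all postoperative and miss the gel's effect.

My grounds are that buffer-soaked collagen sponges can draw macrophages to ganglia and nerves that they probably aren't touching. High ATF-3 wouldn't reassure me, since surgery without a sponge can drive it equally high with fewer macrophages. A gel needs its own test. I'll request matched laminectomies without gel, count ED1-positive cells per area in ganglion and nerve at day 7, and take our postoperative figure from those rats.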